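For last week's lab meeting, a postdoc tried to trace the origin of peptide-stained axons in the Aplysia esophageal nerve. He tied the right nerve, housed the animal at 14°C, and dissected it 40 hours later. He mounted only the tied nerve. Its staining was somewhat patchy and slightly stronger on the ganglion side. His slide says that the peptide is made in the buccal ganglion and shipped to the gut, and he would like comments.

The slide's conclusion is premature, chiefly because the nerve was fixed too soon. Staining is unreliable at around two days. He has also assumed that the brighter side gained peptide, although transport may produce no visible buildup here. The informative change is a slower fading of axons separated from their cell bodies.

He should tie one nerve tightly with 6-0 silk, midway between the ganglion and the first branches, close the incision, and **allow a full 72 hours**. He should then fix both nerves, still joined to the ganglion, and stain them together. The untied nerve shows what normal brightness is, without which loss and gain look alike.

If the gut segment falls below the control, his central origin is supported. If the ganglion segment fades while the gut segment holds steady, the source is mostly peripheral. A biocytin backfill with peptide staining can confirm either answer.

Three days has only modest support and may not be optimal for his peptide, so an ambiguous result calls for a longer interval.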